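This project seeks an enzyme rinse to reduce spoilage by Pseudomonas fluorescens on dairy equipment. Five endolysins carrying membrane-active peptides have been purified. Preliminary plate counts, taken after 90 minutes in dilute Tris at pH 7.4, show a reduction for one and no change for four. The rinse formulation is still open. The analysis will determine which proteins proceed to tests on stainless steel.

All five proteins will be retested with buffer identity, pH and exposure time crossed. A fusion can leave counts untouched in salt-free Tris at pH 7.4 and still kill by several logs in another buffer or at slightly higher pH. Repeating the preliminary assay would preserve that blind spot. The evidence is narrow and the mechanism unsettled, so each protein's preference will be measured, even among close relatives.

1. Washed cells will be suspended at about a million CFU/mL in 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0. Water, pH 6.0 and pH 9.0 will be added if stocks permit. We will verify pH at assay temperature, because Tris loses about 0.03 units per degree Celsius of warming and buffering weakens at the extremes.
2. Each condition will have a control receiving the same volume of protein storage buffer. Carried-over salt will be minimized.
3. Incubation will be at 28°C to suit this organism. Aliquots will be neutralized and plated at 0, 1, 3, 6 and 12 hours.
4. The outcome will be log10(control CFU/treated CFU) for the same buffer, pH and time. Plates without colonies will be reported using the detection limit. Conditions that kill controls will be excluded.
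5. Proteins will be titrated from 2.5 to 40 µM in their best condition suitable for a rinse, without assuming that the highest dose wins.
6. Advancement will require at least one log of killing in three independent cultures. Rankings will use the same conditions for all five. Recovered proteins will be termed conditionally active, and those negative throughout will be dropped as showing no detectable killing under the listed conditions.
7. Steel tests will separately reproduce plant salts, milk residue, temperatures, contact times and resident strains, any of which may abolish killing. Failure there will exclude a protein for this use only.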